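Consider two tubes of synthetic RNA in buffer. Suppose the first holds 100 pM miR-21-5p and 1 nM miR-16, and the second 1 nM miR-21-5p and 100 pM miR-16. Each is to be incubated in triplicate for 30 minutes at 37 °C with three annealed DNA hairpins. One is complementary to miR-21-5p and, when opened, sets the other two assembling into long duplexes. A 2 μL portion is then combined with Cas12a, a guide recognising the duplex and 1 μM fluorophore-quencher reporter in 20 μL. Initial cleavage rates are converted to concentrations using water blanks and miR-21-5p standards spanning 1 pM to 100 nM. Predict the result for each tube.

The signal begins when miR-21-5p binds the exposed toehold of the recognition hairpin and displaces its stem. The opened hairpin starts assembly of the other two, creating duplex sites that activate Cas12a. More target gives more sites and faster reporter cleavage, and the standards convert that rate back to a concentration.

Could miR-16 contribute, particularly in the first tube, where it is in tenfold excess? It would need enough complementarity to bind the toehold and migrate through the stem, or to pair stably with miR-21-5p itself. The two microRNAs share their first four bases but otherwise differ extensively, and they are not complementary to each other. Such short matches are fleeting at 37 °C and nanomolar concentrations, so miR-16 should neither open the hairpin appreciably nor keep the target from it.

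The tenfold dilution into the Cas12a reaction applies equally to samples and standards, so it needs no separate correction. Any spontaneous hairpin assembly also appears in the blanks. Both target concentrations lie well inside the standard range, although the raw rates need not differ tenfold, because the calibration may be nonlinear.

The second tube will therefore cleave reporter faster than the first, with each matching its corresponding standard within replicate scatter. The first tube should read about 100 pM miR-21-5p, and the second about 1 nM.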